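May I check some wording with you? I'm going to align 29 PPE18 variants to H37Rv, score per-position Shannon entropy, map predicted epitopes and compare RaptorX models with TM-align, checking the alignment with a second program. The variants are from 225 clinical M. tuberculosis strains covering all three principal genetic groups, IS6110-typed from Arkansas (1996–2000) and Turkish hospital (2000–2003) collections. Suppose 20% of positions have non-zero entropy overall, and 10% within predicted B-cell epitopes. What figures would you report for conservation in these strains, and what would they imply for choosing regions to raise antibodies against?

Entropy is zero only where every sequence has the same residue, so your percentages convert directly into counts of invariant positions. Collapsing 225 strains into 29 variants affects the entropy values, but not which ones are zero.

Could two older regional collections give a misleading picture? They would if they represented one narrow clone, but yours span all three principal genetic groups and two distant settings. M. tuberculosis also changes slowly, at roughly half a substitution per genome per year, so their age matters little. Further sampling would add some variable sites, but your claim concerns these strains, and that breadth is reasonable for choosing candidates.

I'd write: "Across 225 clinical strains and H37Rv, 80% of PPE18 positions were invariant, rising to 90% within predicted B-cell epitopes."

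For raising antibodies, that makes the predicted epitopes good starting points. I'd favour those with uninterrupted zero-entropy stretches that are exposed and structurally consistent across your models, avoiding the variable tenth. Antibodies that bind those regions should recognise PPE18 across this collection.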